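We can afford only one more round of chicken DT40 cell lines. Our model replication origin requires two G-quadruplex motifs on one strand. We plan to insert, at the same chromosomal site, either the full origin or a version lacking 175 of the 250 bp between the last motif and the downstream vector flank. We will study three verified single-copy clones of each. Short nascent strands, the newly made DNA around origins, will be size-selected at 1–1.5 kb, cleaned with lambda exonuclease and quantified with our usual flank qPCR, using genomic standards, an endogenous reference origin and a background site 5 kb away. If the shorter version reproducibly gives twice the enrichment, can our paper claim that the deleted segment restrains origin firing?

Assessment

Twice the enrichment means twice as many recovered strands spanning our amplicon, so we need to ask what besides firing could produce that.

Insertion site and copy number are matched, and three clones each should expose an odd line. Differences in recovery between preparations are largely absorbed by the endogenous origin, while genomic standards handle primer efficiency. Neither seems likely to create a reproducible doubling.

Lambda exonuclease can stall at G-quadruplexes, letting broken parental DNA survive alongside RNA-primed strands, and a site 5 kb away would not reveal that. However, both constructs retain the same motifs, so this should contribute similar background to each and is a poor explanation for the difference.

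Size selection is harder to dismiss. If forks move about equally in both directions, a strand of 1–1.5 kb reaches only 500–750 bp to either side of its start. Our amplicon is in the flank, and the deletion pulls it 175 bp closer to the motifs. Suppose, for illustration, that initiation stays fixed relative to them and the amplicon's far end moves from 650 to 475 bp away. Originally only strands longer than 1.3 kb would cover it, about 40% if lengths are evenly spread. Afterwards all of them would, giving 2.5 times the signal with identical firing. Scattered start sites would soften this, and an amplicon very near the start would escape it, but the possible effect is as large as the one we hope to interpret. Every clone would reproduce it, and neither reference would correct it.

We could not make the claim from this design, because there is a substantial risk that distance alone explains the result. We should spend the last round on the full origin and a version with those 175 bp replaced by unrelated sequence of equal length and similar GC content, free of quadruplex motifs. A doubling at unchanged distance would then support saying that the segment's sequence restrains firing.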